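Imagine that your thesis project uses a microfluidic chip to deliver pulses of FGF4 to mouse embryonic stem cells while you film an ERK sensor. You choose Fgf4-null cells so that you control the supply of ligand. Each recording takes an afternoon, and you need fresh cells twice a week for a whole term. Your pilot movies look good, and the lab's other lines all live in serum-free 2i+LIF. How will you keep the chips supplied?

Think about the flask behind the chip. The recording lasts hours, but that flask has to last months, and over long periods in serum-free 2i+LIF these mutants can slow drastically. You may object that MEK is inhibited anyway, so they shouldn't miss FGF4. It's a reasonable argument, and we don't know why it fails. A short pilot won't warn you, either.

So put your stock on fibronectin and include ten percent fetal bovine serum in its 2i+LIF right away. Then, at least one day before each recording, take the serum off the cells you will use. You want ERK answering your pulses, and serum carries other stimuli. You will still wash out the MEK inhibitor for the assay, as usual.

Count whenever you passage. If the cells have tripled, split no harder than one to three, whatever your neighbour does with wild type.

This is bench experience from one group, without published rates. Chart your population doublings through the term, and if they flag, compare matched flasks with and without serum.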